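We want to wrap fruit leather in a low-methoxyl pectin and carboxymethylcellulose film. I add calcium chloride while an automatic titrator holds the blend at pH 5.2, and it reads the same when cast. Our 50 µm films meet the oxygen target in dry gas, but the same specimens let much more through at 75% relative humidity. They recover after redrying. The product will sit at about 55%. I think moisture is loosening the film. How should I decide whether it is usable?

Measure oxygen permeance at 55% relative humidity, because that value decides whether the wrap will work. Your interpretation is sound. Absorbed water plasticizes these polymers, and recovery on drying argues against permanent cracks.

Condition specimens from at least three batches at that humidity and your storage temperature until their masses stabilize. Record their thicknesses, humidify both gas streams to match, and wait for a steady flux. Compare permeance with your target, and use permeance times thickness to compare batches. If the film falls short, consider a thicker layer or a laminate that shields it from moisture.

Calcium chloride can be a separate concern when it is allowed to acidify the blend to about pH 3.5, where half of pectin's carboxyl groups are uncharged. In that case, the same moles of calcium propionate or acetate may tighten the barrier, although labs disagree and you would need your own chloride control to confirm it. Your titrator keeps the pH at 5.2, where roughly 98% are ionized. Carry on with your current salt.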